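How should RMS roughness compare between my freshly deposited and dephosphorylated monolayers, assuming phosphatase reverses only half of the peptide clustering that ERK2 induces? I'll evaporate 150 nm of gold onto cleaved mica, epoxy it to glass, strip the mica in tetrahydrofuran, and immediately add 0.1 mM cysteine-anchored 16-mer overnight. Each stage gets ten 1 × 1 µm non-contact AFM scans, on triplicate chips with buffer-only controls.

The measured height begins with the gold. Evaporated gold has a grainy upper face, but that face is buried in epoxy, and stripping exposes a replica of the mica, typically with roughly 0.2–0.4 nm RMS over a square micrometre. Its relief will show through a thin peptide layer, but independent contributions add in quadrature, so it compresses differences without reversing them. For illustration, peptide contributions of 0.3 and 0.6 nm on 0.3 nm gold read as 0.42 and 0.67 nm. Hiding that difference would take much rougher or more variable gold. Leftover mica or solvent-swollen epoxy could provide this, but would appear as conspicuous steps or blisters in the fresh scans.

The peptide next binds through its cysteine, and unbound material leaves in the rinse. The gold–sulfur attachment should survive mild enzyme incubations, with any general loss or drift showing in the buffer-only chips. ERK2 then adds phosphate and induces clustering. Phosphatase releases phosphate into solution, but by the stated assumption half of the clustering stays behind and still contributes height variation.

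Either enzyme could also stay behind, which buffer-only chips would not reveal. Even sparse protein could inflate the final value, so isolated particles several nanometres high would warrant an enzyme-treated control without ATP. This would affect the size of the excess over fresh film, but would not remove it. Finally, the tip smooths narrow features, although using comparable tips and identical flattening should preserve the order.

The dephosphorylated monolayers should therefore be rougher than the freshly deposited ones and smoother than the phosphorylated ones, with buffer-only chips remaining near baseline. The value need not fall exactly halfway. If half the clustered area disappears and the remaining clusters are sparse and unchanged in height, the excess in RMS squared roughly halves, leaving RMS somewhat above the midpoint.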